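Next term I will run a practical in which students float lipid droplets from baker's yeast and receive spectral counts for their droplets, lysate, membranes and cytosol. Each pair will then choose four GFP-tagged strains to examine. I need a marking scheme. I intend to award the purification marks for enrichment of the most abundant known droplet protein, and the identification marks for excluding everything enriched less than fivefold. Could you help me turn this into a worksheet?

That scheme could penalize good work twice, by failing a usable preparation and by rewarding the removal of a real droplet protein. In the alga Lobosphaera incisa, the major droplet protein is abundant yet essentially unenriched, perhaps because contaminants dilute it in the droplet fraction while stray droplets or shed protein add to the controls. Its fusion does localize to droplets in tobacco pollen tubes. Yeast need not show the same pattern, so have students check their own counts.

First, ask for ratios for several droplet proteins, such as Erg6, Pet10 and Tgl3, and for cytosolic and mitochondrial markers. If one abundant coat protein is flat while the rest separate, the correct answer is to keep the preparation and draw no cutoff from that protein. If nothing separates, it is to repeat the isolation.

Second, have them divide counts by protein length and admit the top 10% regardless of enrichment, alongside strongly enriched proteins. Suggest three strains for abundant proteins that are enriched or coat-like, and one for abundance alone.

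Award the purification marks for interpreting all the markers, and the identification marks for testing GFP against a neutral lipid stain.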